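At fly larval neuromuscular junctions overexpressing a gain-of-function calcium channel, spontaneous miniature potentials (minis) can stay enlarged even after tetrodotoxin (TTX), calcium-free saline or BAPTA-AM abolishes the giant events. The cleaned-up recording invites you to treat each mini as one vesicle, yet the mean can remain over one and a half times normal. If single quanta are unchanged, dividing the evoked response by that mean underestimates quantal content by about 40%.

Many large evoked events in low calcium reflect several vesicles. The single-vesicle response is about normal in size, although this rests on limited data from one genotype. The blocker-resistant minis may also be multivesicular. Alternatively, they could be truly larger quanta, from oversized vesicles or receptor-rich sites that stimulation rarely samples. Either way, removing giant events does not prove that the rest are single vesicles.

The enlargement occurs with Cacophony channels carrying S161L, alone or with R135Q, but not with R135Q alone. It shouldn't be assumed for other synapses, other mutations, or channels expressed at native levels. The principle applies at any synapse, however: when minis contain several vesicles, their mean overestimates quantal size.

By default, overlay mutant and control mini histograms from your existing recordings. If minis are enlarged and your conclusion depends on quantal size or content, compare the mean mini with the first evoked peak in a few preparations of each genotype.

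The following recipe, with concentrations for the fly junction, is workable, though not a proven improvement. It takes extra recordings and requires quanta that stand clear of noise, which many central synapses lack.

1. Record evoked responses in 0.14 mM calcium, without TTX. If multiquantal responses persist, lower calcium to 0.1 mM so that most stimuli fail.
2. Plot the amplitudes and read quantal size, q, from the first peak above the failures.
3. Calculate quantal content as ln(trials/failures). This is independent of mini size, but assumes Poisson release and applies only at that calcium concentration.

If no clear peak emerges, first try titrating each genotype to about 80% failures and collecting about 100 successes.

The ordinary ratio of evoked response to mean mini is reasonable when mini distributions match controls. Comparing evoked amplitudes directly needs no quantal size, and TTX remains the right test of whether giant events depend on nerve firing.

If the first peak matches the enlarged minis, keep the ordinary ratio and investigate vesicle size or receptors. If no peak resolves, report evoked amplitudes and failure rates without claiming a quantal size. If the peak is normal and below the mean mini, report the minis as possibly multivesicular and try q as the denominator at working calcium, correcting for nonlinear summation as usual.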